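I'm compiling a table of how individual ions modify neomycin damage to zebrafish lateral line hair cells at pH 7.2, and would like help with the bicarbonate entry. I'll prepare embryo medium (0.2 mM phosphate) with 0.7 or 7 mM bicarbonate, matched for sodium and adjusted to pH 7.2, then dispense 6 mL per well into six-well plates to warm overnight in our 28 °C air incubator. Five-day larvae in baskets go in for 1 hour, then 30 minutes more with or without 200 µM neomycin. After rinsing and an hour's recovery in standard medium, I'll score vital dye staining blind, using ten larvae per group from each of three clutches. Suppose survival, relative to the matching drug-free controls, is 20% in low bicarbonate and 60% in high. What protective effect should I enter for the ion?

Your media will not stay at pH 7.2 overnight. Holding 7 mM bicarbonate there takes roughly 3% CO₂, whereas air contains about 0.04%. Shallow wells will lose CO₂, and 0.2 mM phosphate offers little resistance. As a rough estimate, the high-bicarbonate medium will reach pH 8.5 to 9, and the low-bicarbonate medium 7.5 to 8.

That gap matters because neomycin's amino groups lose protons over this range, and its entry through hair cell transduction channels depends on its positive charge. The more alkaline medium should therefore look protective even if bicarbonate itself does nothing. Drug-free controls cannot correct for a change in drug potency.

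Repeat with medium adjusted at 28 °C just before use and kept in capped vessels, with the same HEPES concentration in both groups, and measure pH before and after exposure.

Enter no value for bicarbonate at pH 7.2 from this design. The rise from 20% to 60% survival could be partly or entirely an effect of pH.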